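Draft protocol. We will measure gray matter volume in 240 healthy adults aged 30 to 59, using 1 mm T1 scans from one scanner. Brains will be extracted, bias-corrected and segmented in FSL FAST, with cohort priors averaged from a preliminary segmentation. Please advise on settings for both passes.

Comments. Whatever the preliminary pass assumes becomes an input to the final one, and fits accommodate wrong assumptions by distorting their other estimates. Assume that a flattening polymer film cannot slide on its nonstick support, and you get a good fit with a viscosity severalfold too low.

Here the tempting assumption is the standard MNI priors, and tissue volumes take up the error. Even used only for initialization, they bias FAST, apparently toward too little gray matter. Averaging carries some of that shared bias into your priors.

1. Segment in native space without priors, keeping the partial volume maps.
2. Build a template for each age decade, warp the maps to it, and average each tissue.
3. Register these priors to each participant and resegment, using them for initialization (`-A`, `-a`) and final classification (`-P`).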